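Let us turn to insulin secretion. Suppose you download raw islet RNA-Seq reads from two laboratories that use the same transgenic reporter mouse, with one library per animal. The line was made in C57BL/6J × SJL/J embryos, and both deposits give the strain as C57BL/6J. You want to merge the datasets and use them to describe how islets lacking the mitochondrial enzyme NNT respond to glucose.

First you must find out whether they lack it. SJL/J has intact Nnt, and that allele can outlast a change of label. K18-hACE2 mice share this ancestry, and even Jackson-sourced or backcrossed animals can be carriers. We don't know how common carriers are in your reporter, so ask every library.

Your gene count table won't answer, because the deleted allele still makes RNA and the standard reference is itself C57BL/6J. From a full-length transcript, pull out exon 2, which survives, and exon 9, checking that it falls within the deletion. Count raw read pairs with an exact 31-base match to each, once per pair.

If both exons are well supported, you have a carrier, and you should expect protein. Plenty of exon 2 alone points to homozygous deletion. Little of either tells you nothing. Before believing a zero, multiply the exon 2 count by the exon 9 to exon 2 ratio from comparable carrier libraries, then halve it for heterozygosity. You want comfortably more than five. Borderline calls and zygosity need PCR.

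Only then consider merging. Model genotype if it varies independently of laboratory and treatment, and report confounding if it doesn't.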